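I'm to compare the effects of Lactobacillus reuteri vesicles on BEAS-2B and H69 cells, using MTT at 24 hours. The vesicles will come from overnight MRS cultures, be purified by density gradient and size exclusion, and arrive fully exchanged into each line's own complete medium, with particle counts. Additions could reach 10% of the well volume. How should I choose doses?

The same large addition going onto different cells makes me pause. A carrier that injures cells can create an apparent effect, much as strong pyridine inflates yeast heme reduction, probably through leakage. With crude supernatant I'd be in trouble: about 3% MRS can halve the BEAS-2B signal, though H69 takes ten times that, and I'd need to dilute well below 1%.

But that requires broth to reach the wells. These vesicles will be in the cells' own medium, so a 10% addition just replaces medium with medium. I have no broth ceiling to find. I'll run an ordinary dilution series by particle count, identical for both lines, with the usual medium controls.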